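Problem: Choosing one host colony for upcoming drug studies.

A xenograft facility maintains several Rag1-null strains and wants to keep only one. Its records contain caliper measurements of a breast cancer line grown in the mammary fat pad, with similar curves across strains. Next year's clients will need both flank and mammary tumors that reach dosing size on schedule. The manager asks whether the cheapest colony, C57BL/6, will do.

The usual first move is to compare the archived curves and keep the cheapest strain that matches the others. Those records can show only that the hosts are interchangeable for tumor size in the fat pad, at that dose and time. Strains that match there can separate in the flank, where NOD tends to support strong growth and C57BL/6 weak growth. The facility could end up keeping its poorest flank host.

A flank-only screen leaves a different gap. With the same breast line, the effect of a host stromal gene can be visible only in the fat pad. Test both sites before closing any colony.

1. Pilot the clients' line at both sites, and use its growth rate and variance to set timing and group sizes. Evidence for hidden strain differences comes from one line and does not cleanly separate site from sex or surgery.
2. Include at least NOD, BALB/c and C57BL/6. Within each, randomly assign females of the same age to the flank or fourth fat pad.
3. Inject 2.5 million cells in 100 µL of phosphate-buffered saline, prepared the same way throughout. Add Matrigel only if engraftment demands it, as it might obscure stromal differences.
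4. Record length × width²/2 for four weeks. Compare sites at about day 21, since tumors beyond roughly 500 mm³ become prone to ulceration and necrosis.
5. Analyze log volume by strain, site, time and their interactions, treating mouse as a random effect. Test the strain-by-site term, and tabulate strain ratios with confidence intervals by site.
6. Check that NOD outgrows C57BL/6 in the flank. If it does not, this control has not shown that the assay can detect a host effect.

Keep C57BL/6 alone only if it meets the schedule at both sites. Otherwise, NOD is the best starting choice for flank work. Schedule each site separately, because even in NOD, flank growth may match or lag fat pad growth.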